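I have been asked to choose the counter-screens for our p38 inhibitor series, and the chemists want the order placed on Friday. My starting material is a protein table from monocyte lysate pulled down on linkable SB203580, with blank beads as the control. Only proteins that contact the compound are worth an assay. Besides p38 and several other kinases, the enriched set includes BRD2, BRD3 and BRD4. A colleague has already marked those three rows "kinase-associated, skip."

My shortlist depends on whether those rows really are passengers, and I doubt it. Kinase inhibitors can sit in bromodomain acetyl-lysine pockets. Linkable SB203580 enriches all three proteins, as do chemically different ligands such as VI16743. Even if I find CDK9 in the table, it cannot readily explain BRD2 and BRD3, which lack BRD4's motif for recruiting it. Nor would failing to spot an acetyl-lysine mimic clear our compound.

I will relabel them as putative direct binders, probably through their bromodomains, with indirect capture not excluded, and budget for bromodomain assays. Otherwise we could optimize the whole series with an off-target activity nobody measures.

I only have enrichment evidence for this ligand, so I need separate titrations of free compound, a BET inhibitor, and MgATP to displace kinases. Free compound alone would remove targets and passengers together. Loss with the BET inhibitor, plus retention while the kinases leave, would justify keeping the assays.

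I must also keep blank beads as my background. A kinase-inactive analogue might still bind bromodomains, and subtracting its hits could erase real targets.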